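When you subtract an inhibited sample from its control, you measure everything the inhibitor did, whatever its label says.

Take fucoidan, a polysaccharide used to block the scavenger receptors through which macrophages swallow protein-coated particles. At saturating doses without serum, it can also raise uptake of bare polymer particles. Nobody knows why, but the gain can hide the blockade and make the receptor look unimportant.

Or take amyloid clusters, which form either from free protein or on existing fibrils. An inhibitor of the fibril route can also disarm finished clusters, so that route gets credit for clusters it never made. In both cases, two actions are reported as one.

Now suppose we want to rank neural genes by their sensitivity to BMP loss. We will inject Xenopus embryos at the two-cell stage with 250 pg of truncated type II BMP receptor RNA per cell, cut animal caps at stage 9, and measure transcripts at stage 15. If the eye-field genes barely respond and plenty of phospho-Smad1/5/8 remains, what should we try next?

More RNA is tempting, but our ranking also rests on one blocker, and any second action will be counted with the first. The truncated receptor is our fucoidan. It can suppress Activin/Nodal signaling through Smad2 while BMP is only partly blocked, probably because the pathways share ligands and receptor partners. Since dual blockade favors retina in grafted caps, I would suspect the amyloid kind of error, with too much credit going to BMP, though transcripts may behave differently.

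Laboratories disagree about this, so measure it. Run 0, 30, 60, 125, 250 and 500 pg, and blot stage 15 caps for phospho-Smad1/5/8, phospho-Smad2 and both totals. Take the strongest BMP inhibition that leaves phospho-Smad2 within control variation, however incomplete. There may be no such dose. In that case, change reagents or call your ranking a response to dual inhibition.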